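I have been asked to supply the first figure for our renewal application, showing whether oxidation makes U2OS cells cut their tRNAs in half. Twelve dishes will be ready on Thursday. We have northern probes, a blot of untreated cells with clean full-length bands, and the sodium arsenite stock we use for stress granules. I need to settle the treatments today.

The figure claims a cause, so I need cleavage that an antioxidant can prevent. That rules out our arsenite: its halves persist with N-acetylcysteine (NAC), whereas menadione's disappear.

Menadione should also give stronger bands. It frees RNases from their inhibitor RNH1 and oxidatively inhibits RTCB, the ligase that probably reseals nicked tRNAs. Arsenite only frees the RNases. Hydrogen peroxide only inhibits the ligase, so it could persuade me that oxidation does nothing.

I will assign three dishes each to vehicle, 5 mM NAC, 100 µM menadione, and menadione plus NAC, and harvest at 2 hours. Then I will probe for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met, and for precursor tRNA-Tyr fragments, which build up when RTCB cannot join exons.

Results differ between labs, so I must see both induction and NAC rescue in our cells before drafting the legend. Since NAC can react with menadione itself, I will repeat the rescue with a non-thiol antioxidant. I cannot name angiogenin as the responsible enzyme without a knockdown or knockout.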